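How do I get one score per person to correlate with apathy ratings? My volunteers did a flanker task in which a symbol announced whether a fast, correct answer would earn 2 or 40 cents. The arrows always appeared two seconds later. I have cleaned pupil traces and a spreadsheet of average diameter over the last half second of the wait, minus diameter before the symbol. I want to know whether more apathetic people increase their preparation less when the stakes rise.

**Best answer:** Go back to the traces and score how fast the pupil widens. People seem to mobilise effort just before it is needed, and the pupil lags, so little size difference has built up when the arrows appear. Your spreadsheet could miss the reward effect, making a null correlation with apathy uninformative.

1. Average each person's traces by reward level, aligned to the arrows.
2. Keep roughly −700 to +300 ms. Before comparing rewards, fix the start where the pooled trace begins its final rise. Cognitive responses to the arrows need about 400 ms, but stop at +200 ms if they could trigger a light reflex.
3. With diameter p and time t in seconds, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².
4. Correlate the 40-cent minus 2-cent slope with apathy.

The window rests on limited evidence, so shift it modestly and confirm that the direction holds. Check that scores from odd and even trials agree, too. Keep diameter as a secondary measure, and acknowledge that reward-related arousal may contribute.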